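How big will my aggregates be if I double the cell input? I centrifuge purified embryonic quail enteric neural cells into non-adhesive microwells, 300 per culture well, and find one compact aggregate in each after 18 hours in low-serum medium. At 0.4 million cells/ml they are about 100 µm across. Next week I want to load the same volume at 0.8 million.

Expect about 126 µm, and still 300 aggregates. Dense suspensions of these cells can give smaller, more numerous aggregates in rotation culture, where the number of clusters is free to change. Your cells are spun into microwells that each make one aggregate, so the plate sets the number and ordinary volume scaling applies. Twice the input puts twice the cells into each aggregate. With similar packing and incorporation, the diameter becomes 100 µm multiplied by the cube root of two. Go ahead, and measure them as you normally do.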